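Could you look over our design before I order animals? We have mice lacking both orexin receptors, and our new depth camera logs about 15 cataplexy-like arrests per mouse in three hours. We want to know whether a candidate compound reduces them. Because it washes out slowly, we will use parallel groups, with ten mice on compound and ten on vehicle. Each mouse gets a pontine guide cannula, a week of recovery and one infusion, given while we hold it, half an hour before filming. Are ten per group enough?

Probably not, because your controls may have almost nothing to suppress. Pontine cannulation plus vehicle infusion shortly before recording can remove about 95% of arrests. Plan on 0.75 per session, with many zeros, and check the design at 0.3 and 1.5. Such counts can reveal a large increase but hardly any reduction.

The evidence is thin, so first film pilot mice before surgery, after recovery and after vehicle. If counts collapse, try habituation or remote infusion, both unproven, to raise them. Order animals only once you can size the groups from a measured vehicle rate.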